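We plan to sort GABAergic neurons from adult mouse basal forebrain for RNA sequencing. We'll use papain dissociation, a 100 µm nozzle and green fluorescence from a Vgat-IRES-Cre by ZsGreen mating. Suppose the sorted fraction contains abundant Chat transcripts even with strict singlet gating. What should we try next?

Your gate selects on a signal that stays on once triggered. Such a signal cannot distinguish current gene use from a passing phase in development, however cleanly you sort. This mating can turn most local cholinergic neurons green, so you might mistake their transcripts for a program shared by ordinary GABAergic cells.

Not every lab sees the same labeling, so first stain intact sections for ChAT. If many cholinergic cells are green, change to adult viral labeling, which is preferable for this driver. A ChAT-Cre cross usually needs no such replacement, being about as specific as virus, though it needs the same stain.

Borrow the patching recipe: inject about 30 nl of Cre-dependent fluorophore AAV into reporter-free adults and wait four weeks. Repeat the staining before sorting, and pool animals if the yield is low.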